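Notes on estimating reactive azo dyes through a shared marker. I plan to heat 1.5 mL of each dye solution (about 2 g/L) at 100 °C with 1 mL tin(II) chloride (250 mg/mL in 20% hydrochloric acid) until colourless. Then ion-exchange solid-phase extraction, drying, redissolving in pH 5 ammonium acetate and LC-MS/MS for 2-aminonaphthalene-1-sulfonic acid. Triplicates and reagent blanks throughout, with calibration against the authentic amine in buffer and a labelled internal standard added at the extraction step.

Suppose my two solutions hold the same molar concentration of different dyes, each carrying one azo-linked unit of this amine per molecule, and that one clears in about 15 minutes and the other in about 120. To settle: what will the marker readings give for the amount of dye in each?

One marker per molecule should give equal readings, provided the amine survives once released. That is doubtful here, because the mixture is roughly 2.4 M in hydrochloric acid at 100 °C. Aromatic sulfonation is reversible in hot aqueous acid, and this compound, Tobias acid, is especially vulnerable because the neighbouring amino group activates the carbon bearing the sulfonate. It desulfonates to 2-naphthylamine, which the marker transition will miss and which needs handling as a carcinogen.

Equal losses would preserve the comparison, but one sample is heated eight times as long, so its marker has much more time to decay, even allowing for gradual release. The internal standard arrives after this loss, the calibrants are never heated, and triplicates will simply repeat the bias. Taking authentic amine through both heating times would measure the decay, and adding the labelled standard before reduction would partly correct it.

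As planned, equal readings should not be expected. Both will probably understate the dye, and the 120-minute solution will appear to contain less.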